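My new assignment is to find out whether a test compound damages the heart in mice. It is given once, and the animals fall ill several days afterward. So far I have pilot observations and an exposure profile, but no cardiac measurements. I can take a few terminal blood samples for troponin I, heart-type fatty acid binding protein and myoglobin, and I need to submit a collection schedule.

My instinct is to bleed at peak exposure and again at illness. Yet the first could come before any leakage and the second after it has finished, even with the heart still injured. I need to look while the mice appear healthy.

I will define that window from the pilot and choose roughly 24 hours, or earlier if signs are close, followed by 48 hours. A spare group goes at 6–8 hours, ahead of any sick-animal sample.

How long troponin stays up is unsettled: depending on the lab, it may recede after 36 hours or remain obvious at 48. Numbers permitting, I will check our model at 2, 6, 12, 24, 36, 48 and 72 hours, within humane limits.

Every group needs concurrent vehicle controls, bled alike and away from the heart. Troponin will lead my interpretation because it is the most heart-specific. I cannot expect routine slides to catch what the bleeds miss, so I will also fix tissue in glutaraldehyde for electron microscopy. Any negative answer will cover only my chosen times.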